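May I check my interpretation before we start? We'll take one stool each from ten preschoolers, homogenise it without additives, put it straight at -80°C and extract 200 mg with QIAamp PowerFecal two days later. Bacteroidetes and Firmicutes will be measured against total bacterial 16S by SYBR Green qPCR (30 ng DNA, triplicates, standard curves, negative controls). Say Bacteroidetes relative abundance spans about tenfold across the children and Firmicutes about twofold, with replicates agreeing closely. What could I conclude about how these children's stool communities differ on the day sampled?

I'll start by picturing a Bacteroides cell in one of these stools. It leaves a warm, anaerobic gut, begins to cool and meets oxygen during homogenisation. It stops growing, and some of its more sensitive Firmicutes neighbours may die, but their DNA remains, and qPCR counts that whether or not they are alive.

Could two days without preservative let some groups multiply or disappear? To create or erase a tenfold difference, I would need the equivalent of more than three selective doublings, or destruction of 90% of one group's DNA. Even twofold needs about one doubling. Yet a small portion at -80°C freezes within roughly tens of minutes, after which the cell cannot divide and nucleases are effectively stopped. It spends almost the whole 48 hours in that state. Ice may rupture it, but its DNA stays in the material being extracted. Provided the aliquot goes into lysis buffer without sitting thawed, I expect only small shifts.

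Next the cell meets the beads. A thin-walled Bacteroides opens more readily than a thick-walled Firmicute or a spore, so I could lose some Firmicutes signal. Bead beating limits that bias, and every child's sample gets the same treatment. It could move the exact percentages, but is very unlikely to manufacture a tenfold spread. From there, I am counting each group's share of 16S gene copies, which differs somewhat from its share of cells.

I would conclude that these children's stools really did differ in composition on the day sampled, with the Bacteroidetes share varying about tenfold and the Firmicutes share about twofold. Bacteroidetes is therefore the more variable in proportional terms, though not necessarily in percentage points: 4–40% and 40–80%, for example, would both fit. That describes relative abundance in these ten stools, without establishing absolute loads or lasting differences, and I would go ahead as planned.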